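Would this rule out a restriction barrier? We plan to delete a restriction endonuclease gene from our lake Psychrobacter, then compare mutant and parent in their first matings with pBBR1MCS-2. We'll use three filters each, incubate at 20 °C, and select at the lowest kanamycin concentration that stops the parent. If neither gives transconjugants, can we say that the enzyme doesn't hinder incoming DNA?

Best answer. Excessive antibiotic is the usual suspect for blank plates, but you are already using the minimum.

The difficulty is that you're testing one barrier in a series. DNA that escapes cutting must still be copied by its new host, and if that later step is blocked, removing an earlier obstacle changes nothing visible. Your deletion could greatly improve DNA survival while both strains scored zero, and you'd wrongly dismiss the enzyme.

Although known as broad-host-range, pBBR1MCS-2 gives no transconjugants in certain Psychrobacter strains. It probably can't replicate there, because adding a native replication region can yield colonies. This isn't universal, and labs get different results, so find out for your isolate.

Start with an empty native-replicon shuttle such as pPS-BR, and mate it into both strains beside the plain vector. Shuttle-only colonies would implicate replication. Confirm that you can recover intact plasmid, then judge the enzyme by transconjugants per recipient, using a vector that demonstrably replicates and contains its recognition sites.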